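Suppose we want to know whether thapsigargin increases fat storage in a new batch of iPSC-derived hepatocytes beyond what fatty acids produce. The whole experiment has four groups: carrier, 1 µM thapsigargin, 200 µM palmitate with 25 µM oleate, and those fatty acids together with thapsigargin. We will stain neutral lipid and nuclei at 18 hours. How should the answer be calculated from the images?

Start with what makes a well fluoresce. Total staining depends on the number of cells and the lipid in each, so dividing by the nuclear count gives a quantity that can be compared across wells.

Carrier wells contain baseline lipid, B. Fatty acids add an amount F, giving B + F. Including thapsigargin adds a further amount T, giving B + F + T. The difference between the last two groups is T, provided their fatty acids, albumin and solvent are identical.

Does the heavy palmitate load undermine this? It would matter if we were looking for a further term, the lipid prevented by TUDCA. That term is present at 0–50 µM palmitate and drops to nothing at 200 µM, which is why TUDCA rescue is tested at low load. None of these four groups receives a chaperone, however, so there is no rescue to hide. T itself remains easy to see at 200 µM, where fatty acids alone account for only about half of the full signal. One high load is sufficient.

The ordinary procedure therefore applies.

1. Prepare replicate wells of all four groups, with albumin and solvent equalized.
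2. Use one preparation of 200 µM palmitate and 25 µM oleate for both fatty acid groups, adding 1 µM thapsigargin to one of them.
3. Stain at 18 hours and image every well with the same settings.
4. Inspect nuclear counts for cell loss, and divide each well's background-corrected lipid signal by its count.
5. Calculate T = mean of the combined treatment − mean of fatty acids alone, with a confidence interval based on replicate wells.
6. Subtract carrier from thapsigargin alone to see what the drug does without supplied fat, which should be little.

Run the four groups as planned, and report that thapsigargin adds lipid in this batch if the interval for T lies above zero.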